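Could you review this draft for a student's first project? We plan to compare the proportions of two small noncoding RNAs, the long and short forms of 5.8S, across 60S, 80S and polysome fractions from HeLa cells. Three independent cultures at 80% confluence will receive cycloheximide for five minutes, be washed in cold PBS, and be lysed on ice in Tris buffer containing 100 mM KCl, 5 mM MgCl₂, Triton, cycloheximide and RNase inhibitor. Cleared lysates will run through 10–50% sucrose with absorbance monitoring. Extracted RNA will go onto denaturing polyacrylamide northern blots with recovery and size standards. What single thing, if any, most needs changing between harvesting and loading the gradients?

The measurement is a ratio of two nearly identical RNAs within each lane, so a handling step matters mainly if it favours one form in a particular fraction or moves particles between fractions. Polysomes come out of denser sucrose than 60S subunits and may be recovered with different efficiency, but the two 5.8S forms differ by only a few nucleotides at the 5′ end and should be lost together. Free subunits could also be more exposed to nucleases, although cold lysis with RNase inhibitor makes trimming unlikely, and your northerns should reveal appreciable degradation.

The 60S fraction could contain nuclear precursors that the polysomes lack. However, Triton with 5 mM magnesium and moderate salt leaves nuclei largely intact for removal in the clearing spin, and the gel separates the substantially extended precursors from mature 5.8S.

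Cycloheximide stops elongation while allowing initiation, so it can draw some free subunits onto mRNA. A five-minute exposure limits that shift, and omitting the drug would risk run-off into the fractions you are comparing with polysomes. Its absence from the PBS matters little, since the wash is cold and the drug is present again at lysis.

Finally, at 100 mM KCl the 80S peak will include vacant ribosomes as well as translating monosomes. That would matter if you were treating the peak as a pure translating population, but your question is how the forms are distributed among the three fractions. Higher salt would move subunits from vacant ribosomes into the 60S pool and change that comparison.

None of these is likely to distort the ratio appreciably, so I would change nothing between harvesting and loading. Have the student go ahead as drafted.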